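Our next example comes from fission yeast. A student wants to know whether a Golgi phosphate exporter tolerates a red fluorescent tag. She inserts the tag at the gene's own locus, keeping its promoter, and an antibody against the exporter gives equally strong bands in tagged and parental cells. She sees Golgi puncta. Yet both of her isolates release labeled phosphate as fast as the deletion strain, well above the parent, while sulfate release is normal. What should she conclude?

Extra release arises when phosphate is left in the Golgi and, apparently, secreted. It can also arise when a working exporter is heavily overproduced, probably because a little reaches the cell surface. With a strong promoter, then, she would have to repeat the test at native expression.

But look at her blot. She is already at native expression, so there is no surplus protein to blame. The ordinary reading holds: the fusion fails to restore normal phosphate retention. She should try the other terminus or another linker and measure release again.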